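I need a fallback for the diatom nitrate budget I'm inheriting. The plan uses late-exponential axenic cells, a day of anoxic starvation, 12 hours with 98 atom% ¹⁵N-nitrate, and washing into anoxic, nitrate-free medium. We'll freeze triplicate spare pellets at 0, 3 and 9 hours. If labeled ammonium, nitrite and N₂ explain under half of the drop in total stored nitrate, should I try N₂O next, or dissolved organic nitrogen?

Both options extend the list of destinations while taking for granted that everything leaving the source carries a label. Yet the step meant to clear that source is only timed, and never verified. When clearing is incomplete, the residue mixes with the refill, and all labeled yields shrink by a common factor.

Some diatoms take over two days to run down their nitrate. If mine are like that, the missing nitrogen could be sitting in the ammonium I've already sampled, as ¹⁴N. I could spend weeks developing ¹⁵N assays for other compounds without finding it.

The time-zero pellets come first, then, because this loading can leave a store only about half labeled. I'll extract them by freeze-thaw cycling, subtract nitrate in adhering medium, and measure ¹⁵N-nitrate as a fraction of the total. Dividing the products by that fraction would, at 0.5, turn a recovery of 46% into 92%. Should the pellets prove unusable, I'll report the yield as a lower bound and show it across plausible fractions. New assays can wait until I have a corrected budget that still falls short.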